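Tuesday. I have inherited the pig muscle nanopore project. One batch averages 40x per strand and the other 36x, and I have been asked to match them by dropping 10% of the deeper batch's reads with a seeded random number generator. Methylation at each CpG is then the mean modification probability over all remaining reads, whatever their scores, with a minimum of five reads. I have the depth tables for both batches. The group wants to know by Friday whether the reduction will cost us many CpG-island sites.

I should think about how that tenth gets chosen. If it were the least-confident methylation calls, I would distrust any prediction from average depth. Those failures gather at certain positions, apparently mostly unmethylated ones, and can take out something like a tenth of island sites. I would then need to count losses in each genomic context.

Here a random number picks the reads, and every probability on a retained read goes into the mean. An ambiguous CpG has exactly the same chance of keeping its reads as an easy one. This really is random thinning, so I can use the standard calculation.

A site with N reads keeps a Binomial(N, 0.9) number of them. I will take the island sites that currently have at least five reads, sum their probabilities of ending with four or fewer, and divide by the total number of island sites. Only positions already near the minimum will contribute much, so I expect a very small loss. I will send that estimate along with the existing low-coverage count and go ahead with the downsampling.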